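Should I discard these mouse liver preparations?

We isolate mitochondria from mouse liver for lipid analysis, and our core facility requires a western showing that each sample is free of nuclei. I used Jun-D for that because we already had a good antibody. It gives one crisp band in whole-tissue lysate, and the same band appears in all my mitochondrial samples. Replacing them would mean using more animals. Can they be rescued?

Keep them, because that blot leaves their purity unresolved. Jun-D and its relative c-Jun are found inside mitochondria in some human cells, where even clean preparations give a band. I cannot say whether mouse liver behaves the same way, but a crisp band in total lysate tells you nothing about which compartments hold the protein.

You can settle the contamination question with a histone H3 antibody. Run 15–20 µg each of the nuclear, cytosolic and mitochondrial fractions, matching the amounts across lanes. Stop before the dye runs off and transfer to a 0.2 µm membrane, since H3 is small. Probe for H3, VDAC1 and tubulin.

First make sure the nuclear lane gives strong H3. Then pass any mitochondrial sample with enriched VDAC1, faint tubulin and at most a trace of H3 on a long exposure, regardless of Jun-D. Only samples with obvious H3 call for another low-speed spin or gentler homogenization.

For lipid work, also check endoplasmic reticulum separately, because it can pellet with mitochondria and these three markers will miss it.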